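How can a perfectly good protein do nothing in a perfectly good assay? Take CORVET, a yeast complex that links membranes. Offer it vesicles with the 1–2% of signalling lipid that satisfies a related complex, and it looks inactive. Offer it about 10%, in the right lipid mixture, and it links them efficiently. Any test inherited from an easier subject can turn "needs more" into "cannot".

Keep that in mind as we consider an experiment.

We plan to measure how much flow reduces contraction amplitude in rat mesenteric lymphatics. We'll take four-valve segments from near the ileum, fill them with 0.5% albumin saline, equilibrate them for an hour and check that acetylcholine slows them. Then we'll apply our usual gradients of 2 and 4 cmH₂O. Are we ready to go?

Not yet. Our usual gradient stands where the usual lipid recipe stood, and a long vessel probably receives too little shear from it. We would report that flow does nothing, and a normal acetylcholine response would only make us more confident.

Healthy segments with three or four valves rarely respond in this saline at these gradients. Most two-valve segments do, so cut those. The analogy suggests larger gradients, but that remedy is unproven. What works in most long segments is 1 mM L-arginine in the lumen. If you use it, do any nitric oxide blockade in separate, unsupplemented vessels, because arginine often overcomes 100 µM L-NAME.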